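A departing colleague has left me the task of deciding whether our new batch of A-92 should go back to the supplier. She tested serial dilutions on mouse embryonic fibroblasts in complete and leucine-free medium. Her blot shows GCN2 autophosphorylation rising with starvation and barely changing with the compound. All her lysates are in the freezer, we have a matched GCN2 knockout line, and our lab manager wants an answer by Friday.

I cannot reject the batch on that band, since working A-92 can spare autophosphorylation while shutting down substrate phosphorylation. I need phospho-Ser51 divided by total eIF2α from her lysates. If a concentration prevents the starvation-induced increase without lifting the ratio in fed cells, the batch works, and I will record the lowest such concentration. Going higher to erase her band could provoke stress. Evidence varies among labs and may not transfer to starved mouse cells, so I will check that starved knockout cells show similar suppression.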